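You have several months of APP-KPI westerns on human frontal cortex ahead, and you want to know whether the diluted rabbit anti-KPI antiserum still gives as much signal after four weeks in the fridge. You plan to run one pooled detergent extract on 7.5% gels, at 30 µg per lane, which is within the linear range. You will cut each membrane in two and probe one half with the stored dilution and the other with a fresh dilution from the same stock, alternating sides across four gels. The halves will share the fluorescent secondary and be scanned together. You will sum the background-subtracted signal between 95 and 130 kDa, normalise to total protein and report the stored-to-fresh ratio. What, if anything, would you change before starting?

The quantity you want is the signal from a four-week-old dilution relative to a fresh one, so consider what could change in the tube. IgG is sturdy in the cold, and unfolding over a month should be slight. Plastic can adsorb a little protein, but in an ordinary blocking buffer the carrier outnumbers the antibody by a thousandfold or more and takes most of those sites. Microbial growth could matter in an unpreserved buffer, but that would be a real storage failure, which your comparison should register.

Could the assay hide a loss? Your 30 µg load is within the linear range, so the readout has room to move. If the antibody is in excess, some could decay without the bands dimming. That would mislead you if you were measuring surviving antibody, but you are asking whether the working dilution still gives as much signal, and then an unchanged band is the correct answer.

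Could it create a false loss? Transfer can differ by tens of percent between gels, but each ratio comes from a single membrane. Smaller side-to-side differences are handled by total protein normalisation and alternating sides. The pooled extract removes donor variation, and the shared secondary and scan remove most detection differences.

The broad window also deserves a thought. APP runs as several differently glycosylated forms, and summing them avoids arbitrary boundaries between bands. The antiserum might recognise a related protein there, but both halves contain identical material, so a modest contribution should hardly disturb this comparison.

That leaves precision. If individual ratios scatter by 10 to 15%, four gels give a standard error of about 5 to 8%. You should see a loss of a third, though you could miss one of a tenth, which would rarely matter for routine blots with their own controls.

I would run it unchanged. I expect a ratio near one, with moderate confidence, and I am quite sure the design can reveal a loss large enough to affect your work.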